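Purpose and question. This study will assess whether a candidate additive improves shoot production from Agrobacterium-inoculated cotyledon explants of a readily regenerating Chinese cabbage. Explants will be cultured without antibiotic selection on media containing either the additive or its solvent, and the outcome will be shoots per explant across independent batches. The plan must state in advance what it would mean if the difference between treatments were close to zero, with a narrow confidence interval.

Interpretation. Such a result will apply only to the stages dosed, because timing can determine whether an additive works. In accession L68 inoculated with GV3101, 50 µM tenoxicam is ineffective in co-cultivation and shoot induction, yet increases shoots by about 40% when supplied to the germinating donors. Other additives and genotypes may behave differently, so we will test this directly.

Additional comparison. Seed will germinate for 4–5 days on additive or solvent, with tenoxicam used at 50 µM if it is the candidate. Subsequent media will contain no additive. Both groups will be divided into inoculated and mock-inoculated sets with identical co-cultivation, at one NAA level chosen on inoculated explants.

Analysis. Following 25–30 days of induction, we will calculate additive minus solvent for shoots per explant within each set. A benefit confined to inoculated explants will point to protection from infection, and comparable benefits in both will point to a general regeneration effect. Full recovery is not expected.

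Decision. Transgenic shoots will be traced to their explants, and the additive will be adopted if independent transformants per explant exceed the solvent control.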